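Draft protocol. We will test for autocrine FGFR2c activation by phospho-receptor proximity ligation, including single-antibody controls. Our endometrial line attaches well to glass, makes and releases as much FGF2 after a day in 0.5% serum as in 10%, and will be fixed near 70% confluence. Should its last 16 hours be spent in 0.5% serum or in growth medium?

Comments. Stray probe binding is already covered by your single-antibody controls.

One option withdraws support from cells whose normal activity you want, and cells react to such preparations, much as cultured neurons become more excitable when a pipette seals nearby. Starvation can conceal an autocrine loop, probably by cutting FGF2 production. Findings vary among laboratories, so the deciding check is whether ligand persists. In your line it does, which leaves low serum as the cleaner choice.

1. Wash, and give 0.5% serum for 16 hours.
2. Treat for the final 30 minutes with vehicle, 10 ng/mL FGF2, 300 nM of the inhibitor infigratinib, or both, always with 5 µg/mL heparan sulfate.
3. Fix, and look for basal signal that the inhibitor removes.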